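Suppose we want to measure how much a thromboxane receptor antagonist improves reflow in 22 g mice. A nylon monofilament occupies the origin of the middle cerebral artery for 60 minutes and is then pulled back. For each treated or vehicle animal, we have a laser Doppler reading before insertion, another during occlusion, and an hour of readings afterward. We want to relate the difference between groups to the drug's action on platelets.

Define recovery as F = 100 × signal / preocclusion baseline. Withdrawal removes the mechanical block. In a simple additive model, what remains is a platelet-dependent loss T and other losses N, so vehicle recovery is F = 100 − T − N.

A drug that prevents a fraction e of T gives F = 100 − (1 − e)T − N. The group difference is therefore eT, which cannot exceed the vehicle deficit.

Bare nylon can allow more than 80% recovery, making T less than 20 points and possibly almost zero. A drug that halves T then gains under 10 points, which scatter can easily obscure. Adding mice improves precision but leaves that gain unchanged.

We must therefore increase T by giving platelets an activating surface. Heat-blunt the filament, dip it repeatedly in a 1 mg/ml fibrillar collagen suspension, and air-dry it. Aim for about 5 µg each, calculated as batch dry mass gained divided by filament count. Expect a deficit of roughly 60 points.

That estimate is tentative, and the deficit may not all be thrombotic. Verify that it persists in vehicle mice, alongside bare filaments of the same diameter, before testing the antagonist.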